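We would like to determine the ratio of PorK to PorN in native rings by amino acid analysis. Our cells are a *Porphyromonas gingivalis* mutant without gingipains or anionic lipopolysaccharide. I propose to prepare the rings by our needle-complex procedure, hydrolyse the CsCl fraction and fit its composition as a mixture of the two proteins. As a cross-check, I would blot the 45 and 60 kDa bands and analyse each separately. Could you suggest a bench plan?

Change the preparation before you hydrolyse anything. The needle-complex procedure applies lysozyme before lysis, and in this mutant it leaves PorK and PorN as minor components among OmpA-like proteins. Hydrolysis pools the residues of everything present, so your fit would return a ratio that largely reflects contaminants. Your cross-check is vulnerable too, because some of them run at about 40 and 60 kDa, close to PorN and PorK.

The rings become the main component when you digest and wash after lysis, as follows.

1. Keep the cells on ice for 45 min in 50 mM Tris pH 7.5, 150 mM NaCl, 0.5 M sucrose, 5 mM MgCl₂, 1% dodecyl maltoside (DDM), protease inhibitors and Benzonase.
2. Remove debris at 10,000 × g for 25 min.
3. Collect the particles from the supernatant at 142,000 × g for 40 min.
4. Take up that pellet in 50 mM Tris pH 7.5, 500 mM NaCl, 1% DDM, 5 mM EDTA and protease inhibitors. Only now add lysozyme, at 0.5 mg/mL, and incubate for 15 min at 37 °C.
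5. Spin again at 142,000 × g for 40 min and keep the pellet. Do not skip this spin, which leaves released material behind.
6. Resuspend in 10 mM Tris, 500 mM NaCl, 5 mM EDTA and 1% DDM, and band in 30% w/v CsCl at 214,200 × g for 17 h.
7. Dilute the fractions in the same buffer with 0.5% DDM, and recover the rings at 543,200 × g for 30 min.

Some minor proteins will remain, so confirm the identity of each band by mass spectrometry. Look also for PorN fragments, since any degradation would lower the amount in its full-length band. Remove Tris before the analysis, because it can interfere with amine detection.

Use the verified bands from this preparation for your main ratio, dividing each protein's recovered mass by its molecular mass, and make the whole-fraction fit your cross-check.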